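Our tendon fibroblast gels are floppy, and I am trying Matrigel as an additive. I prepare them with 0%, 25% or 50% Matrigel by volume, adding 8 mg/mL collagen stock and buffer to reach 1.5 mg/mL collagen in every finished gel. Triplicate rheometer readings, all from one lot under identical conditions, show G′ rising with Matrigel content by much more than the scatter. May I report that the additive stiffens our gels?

You may. Softening at intermediate ratios is expected when dilute collagen and Matrigel replace one another by volume, because the collagen network thins and loses connections as the Matrigel share grows. Each of your gels finishes at 1.5 mg/mL collagen, so Matrigel is replacing only buffer, and stiffening is entirely plausible.

Plot G′ against Matrigel content with the individual replicates visible, and give each increase over plain collagen with its confidence interval. State the final concentrations and the lot, then choose the formulation that handles best.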